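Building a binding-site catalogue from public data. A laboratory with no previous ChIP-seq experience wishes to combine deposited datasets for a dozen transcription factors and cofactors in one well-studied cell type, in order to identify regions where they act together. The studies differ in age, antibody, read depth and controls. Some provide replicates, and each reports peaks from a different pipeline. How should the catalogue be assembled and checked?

Reprocess everything from raw reads through one pipeline, and judge each dataset before combining any. Merging the deposited peak lists would largely map differences between laboratories.

- Collect reads and controls from ENCODE and GEO/SRA, recording antibody, treatment, cell source and study. Keep comparable conditions, and pair each ChIP with its own study's input.
- Run the ENCODE transcription factor pipeline with one genome build and blacklist. Practise on one ENCODE experiment first, to confirm that you can reproduce its results.
- Aim for about 20 million usable fragments per replicate, accepting 10 million for older data. Look for over 1% of reads in peaks, relative strand correlation above 0.8 and convincing browser tracks. Sequence-specific factors should show their motif near summits, although cofactors need not.
- Keep peaks passing the replicate consistency test, IDR, at 0.05. Label unreplicated datasets provisional. Where studies duplicate a factor, use the best and reserve the others for validation.
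- Keep peaks overlapping open chromatin, using one DNase or ATAC map from your cell type under comparable conditions. Significant peaks in closed regions, mostly far from promoters, are often false, particularly in shallow or unreplicated data. Exempt pioneer factors and heterochromatin proteins, which can bind there. Some real sites will be lost, so save the dropped peaks and check that they have fewer motifs and active histone marks. Heavy losses may mean a weak antibody or mismatched map.
- Build common regions from windows of about 200 to 300 bp around summits, recording each factor's signal as well as its peak call. A missing peak in a weak dataset means unknown.
- Test co-occupancy against accessible regions matched for accessibility, GC content and promoter distance, because almost any two factors overlap more than a whole-genome shuffle predicts. Flag regions bound by nearly everything, which can be ChIP artefacts.

To check the catalogue, see whether datasets cluster by known partnership or by laboratory and depth. Repeat the main analysis at equal depth, without provisional datasets, and leaving out each study in turn. Trust the combinations that survive.

If computing resources are limited, ChIP-Atlas or ReMap provides uniformly processed peaks, and either makes a good first survey, though quality checks are still needed. Treat the final regions as candidates for joint action, then use public knockdown data to see whether losing one factor affects its partners' binding or nearby genes.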